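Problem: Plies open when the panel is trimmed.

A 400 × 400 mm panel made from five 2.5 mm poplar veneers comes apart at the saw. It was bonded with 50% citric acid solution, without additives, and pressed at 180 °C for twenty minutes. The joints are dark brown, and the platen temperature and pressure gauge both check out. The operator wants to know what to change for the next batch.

Remedy: First establish whether acid reached both surfaces of the failed joint. Two equally coated faces can separate badly, so each treated surface should meet untreated wood. Look for deliberate double coating, an inverted sheet or overspray before you consider adding acid. The brown colour is normal.

Remake the panel with 21.4 g of solution (134 g/m²) on the upper side of each of the lower four veneers. Shield their undersides and keep the top veneer away from the spray. Mark the sprayed sides, dry at 60 °C for six hours, and assemble with every mark up and the grain aligned. At 180 °C, hold 1.5, 3.0, 1.5 and 0.5 MPa for 5, 10, 2.5 and 2.5 minutes respectively. Accept the batch if cut edges stay closed and dry shear reaches 1 N/mm².

Support for this remedy is qualitative, and the fault could lie in either acid placement or total quantity. To find out, compare otherwise identical replicate panels carrying 134/0, 67/67 and 134/134 g/m² on their mating faces.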